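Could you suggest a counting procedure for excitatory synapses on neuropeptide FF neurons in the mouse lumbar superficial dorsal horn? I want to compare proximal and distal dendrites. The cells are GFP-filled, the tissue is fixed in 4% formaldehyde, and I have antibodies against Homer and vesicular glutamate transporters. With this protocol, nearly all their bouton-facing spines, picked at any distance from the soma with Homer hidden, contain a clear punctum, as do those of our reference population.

Use your Homer antibody. The population that needs different treatment in this region is the GRPR neurons, where many excitatory synapses stain so faintly that counts are likely to miss them, even in an otherwise bright section. What matters is how the receiving cell's own spines stain. Yours are consistently clear when chosen without sight of Homer, at the distances you want to compare, so detection is not limiting your count.

1. Keep the fixation, antibody and staining conditions you already use, since your evidence applies to those conditions.
2. Define the proximal and distal ranges by path length from the soma before looking at any puncta.
3. Choose cells from the GFP channel, taking dendrites that you can trace back to their cell body.
4. Collect confocal stacks of GFP, Homer and the transporters. Hold the settings constant, avoid saturation, and sample both ranges at similar depths in the section.
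5. Trace each segment and measure its length in three dimensions.
6. With the transporter channel hidden, mark Homer puncta within filled spines and shafts. Step through adjacent optical sections to exclude puncta belonging to neighbouring cells and to avoid counting any twice.
7. Display the transporter channel and confirm that the marked puncta face glutamatergic boutons.
8. Divide confirmed puncta by segment length, recording spine and shaft synapses separately as well as together.

A virally expressed postsynaptic marker would add an overexpressed protein without solving any problem in these cells. Go ahead with the tissue you have, average the proximal and distal Homer densities within each mouse, and compare them as paired values across animals.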